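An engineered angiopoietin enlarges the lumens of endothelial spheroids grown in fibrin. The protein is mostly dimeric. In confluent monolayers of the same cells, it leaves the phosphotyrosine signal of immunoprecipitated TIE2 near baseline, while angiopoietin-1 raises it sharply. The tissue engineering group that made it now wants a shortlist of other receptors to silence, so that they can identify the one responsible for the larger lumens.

**1. Which receptor belongs at the top of the shortlist?**

TIE2 does, because it has not been excluded. A ligand that clusters poorly may switch on only scattered patches of receptor where cells meet. Extracting the entire monolayer buries their contribution, even on a membrane that readily detects angiopoietin-1.

**2. What measurement should precede the screen?**

The group should quantify activation inside those contacts. They expose confluent coverslips for an hour to vehicle, angiopoietin-1, angiopoietin-2 or their protein, titrated from a few hundred ng/mL. After fixation, they stain total TIE2 and phospho-TIE2 (Tyr992) and collect matched, unsaturated images. Using only the total channel, they outline several hundred randomly sampled junctions per condition. Dividing background-corrected phospho intensity by background-corrected total intensity separates activation from recruitment. At least three independent experiments supply the replicates.

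**3. How does the outcome direct the search?**

A ratio reliably above vehicle indicates weak TIE2 agonism. Since this approach has been tried on few ligands, they should silence TIE2 to check both staining specificity and whether lumen enlargement requires it. Other receptors become the priority if enlargement survives effective knockdown.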